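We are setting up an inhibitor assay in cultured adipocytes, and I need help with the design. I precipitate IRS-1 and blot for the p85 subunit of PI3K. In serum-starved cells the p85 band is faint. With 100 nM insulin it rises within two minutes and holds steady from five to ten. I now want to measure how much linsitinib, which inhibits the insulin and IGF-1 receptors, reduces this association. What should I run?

Most people would first compare insulin plus drug with insulin plus vehicle and read a weaker band as inhibition. That is the right approach here.

The comparison becomes misleading when a stimulus breaks up an existing complex. An inhibitor can then preserve the starting amount and appear to strengthen binding. Your time course shows that insulin assembles this complex, so you can proceed with a conventional dose response.

1. Starve matched dishes as before. Pretreat with vehicle or a range of linsitinib concentrations for a fixed period, such as one hour, keeping the solvent concentration equal.
2. Add 100 nM insulin for five minutes, which is on your plateau. Leave one vehicle dish unstimulated to define the baseline.
3. Lyse on ice in your established buffer with protease and phosphatase inhibitors, including orthovanadate. Take the most care here, because p85 binds phosphotyrosines on IRS-1, and losing them would shrink your signal.
4. Save some input and precipitate IRS-1 from equal amounts of protein. Include a control IgG sample and wash all the beads identically.
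5. Blot for p85 and total IRS-1 within the linear range of detection. After subtracting background, calculate R = p85 / precipitated IRS-1.
6. Calculate percent inhibition as 100 × [R(insulin, vehicle) − R(insulin, drug)] / [R(insulin, vehicle) − R(resting, vehicle)]. Plot it against log concentration, and fit a curve for each of at least three independent experiments.
7. Confirm that viability and the input levels of both proteins are unchanged. Probe the lysates for phosphorylated receptor and Akt, which should also decline as the dose rises, though not necessarily with the same midpoint.

If R falls with dose, report that linsitinib inhibits insulin-induced recruitment of p85 to IRS-1. Give the midpoint as a cellular IC50 under these conditions, since the drug acts on the receptor upstream of the interaction you are measuring.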